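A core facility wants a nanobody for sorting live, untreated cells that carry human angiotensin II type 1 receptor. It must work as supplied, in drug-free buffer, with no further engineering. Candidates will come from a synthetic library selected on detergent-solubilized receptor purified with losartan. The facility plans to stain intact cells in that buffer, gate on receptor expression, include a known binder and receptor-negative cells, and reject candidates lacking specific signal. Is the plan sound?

Question 1. When would rejecting clones on this stain be a mistake?

It would be a mistake if the aim were to find every extracellular binder or to decide which face each clone recognizes. Nanobodies selected in this way can require a particular antagonist to bind the outside of the receptor on cells. For those aims, one would also test losartan, two other antagonists and the agonist.

Question 2. Which fact settles the matter for this facility?

The reagent has to bind drug-free cells without further engineering. A clone that stains only with an antagonist would fail that requirement, so discovering it would not change the choice. The proposed stain tests exactly the intended use.

Question 3. What should the facility do with its results?

It should confirm that the known binder stains, then compare each candidate with its receptor-negative control. Failures should be recorded as unsuitable for this use, with no claim about their binding face. The plan is sound, and the facility should advance only the clones that stain specifically in drug-free buffer.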